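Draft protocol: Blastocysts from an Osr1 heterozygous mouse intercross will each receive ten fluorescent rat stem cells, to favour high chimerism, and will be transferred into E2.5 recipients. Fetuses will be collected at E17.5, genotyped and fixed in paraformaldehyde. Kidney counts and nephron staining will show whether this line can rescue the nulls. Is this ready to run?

Comments: The draft scores the outcome once, well after it first arises. Anything that forms and is lost in between will be counted as never having formed. Microbiologists meet this when counting Anaplasma by the compartments it makes inside cells, many of which have emptied by the next day.

Here the rescued embryos are what goes missing. Kidneys need roughly 30–40% rat cells in the tail, and embryos with that much reportedly do not live past E14.5. At E17.5, a capable line could score zero. Revise the draft as follows.

1. Collect at E13.5, eleven days after transfer, recording viability, genotype and kidney number.
2. Measure labelled cells in each dissociated tail by flow cytometry.
3. Report rescue among live null chimeras separately above and below the threshold. If none reaches it, absent kidneys are inconclusive.
4. Before staining for nephrons, culture kidneys on filters for five to seven days in DMEM with 10% serum.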